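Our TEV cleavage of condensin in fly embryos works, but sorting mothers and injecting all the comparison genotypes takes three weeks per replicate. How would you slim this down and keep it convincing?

I'd cut the routine experiment to one genotype, the cleavable condensin line, injected with either active TEV or a control. Catalytically inactive TEV is the best control, though matched buffer will do. Embryos from the same mothers, injected alternately in one session, give you the tightest comparison and need only one cage.

The other essential control is active TEV in embryos with only uncleavable condensin, which excludes protease toxicity. Do that properly once, across two or three collections, then repeat it briefly for each new protease batch. Your existing replicates may already cover it. Mothers carrying both cleavable and wild-type alleles are no substitute, since cutting the incorporated subunits may give a partial phenotype even when null heterozygotes are normal. That may not hold for condensin, so if you keep that group, check it against its own control injection. Rescue by the cleavable subunit and a blot showing cleavage need establishing only once. Drop any remaining genotype that doesn't answer a specific objection.

To reduce sorting, see whether the rescued null can be kept as a homozygous stock. If it is too weak, set up staggered crosses weekly and select against an obvious balancer marker, such as Tubby at the pupal stage. Mothers needn't be virgins when only the maternal contribution matters, and a well-fed cage will lay for a week or more.

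For replication, aim for three independent sets of mothers with roughly five to ten good embryos per condition each, assuming a strong phenotype. Overlap the cohorts so that you wait for the crosses only once. Summarize nuclei within each embryo, show the results by cohort, and score the movies blind. Freeze single-use aliquots from one TEV preparation so activity stays comparable.

You can also get more from each embryo by filming it before injection and recording the time to the first defect. An effect that spreads outward from the injection site is persuasive internal evidence.

If injection itself remains the bottleneck, genetically expressed TEV lets you collect and fix in bulk. It suits questions about later divisions, but sacrifices timing to the minute, so keep injection for any claim about maintaining chromosomes that have already condensed.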